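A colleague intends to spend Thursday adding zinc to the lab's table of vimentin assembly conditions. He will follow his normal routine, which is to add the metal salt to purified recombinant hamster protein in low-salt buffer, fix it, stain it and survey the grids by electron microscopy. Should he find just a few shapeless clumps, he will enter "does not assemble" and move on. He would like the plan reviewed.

Most people would reach for negative staining first, since it serves well for filaments induced by NaCl or MgCl2. With zinc, it would put a wrong entry in the table. This protein yields scant, irregular material on grids, yet zinc makes it associate reversibly in solution and produces long, thick fibres on a slide.

The main revision is to assemble the sample where it will be viewed, with no washing. He should pipette 5 µL of 10 µM vimentin onto glass, stir in 5 µL of 5 mM ZnCl2 with the tip and lower a coverslip. After 15 minutes at room temperature, differential interference contrast reveals the fibres.

Because glass or shear might contribute to their shape, he also needs a measurement from solution. He should hold vimentin in 500 µM ZnCl2 for an hour, centrifuge it at 100,000 g for 30 minutes at 4 °C and compare the two fractions. This registers association whether the product is filamentous or aggregated.

He should move Thursday's booking to the light microscope and ultracentrifuge, and fill in the zinc row from those results.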